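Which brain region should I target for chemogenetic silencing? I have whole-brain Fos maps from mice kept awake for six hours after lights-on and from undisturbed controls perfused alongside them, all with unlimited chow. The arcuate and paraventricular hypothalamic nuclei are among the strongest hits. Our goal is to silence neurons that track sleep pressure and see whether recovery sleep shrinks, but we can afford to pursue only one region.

Those maps cannot choose your target yet, because these regions also respond to energy balance. Even with unlimited chow, mice can lose about 5% of their weight during this procedure. The evidence is limited and differs among labs, with intake anywhere from unchanged to more than doubled, so check your setup.

Measure intake, correcting for spillage. Weigh each mouse at perfusion time on two baseline days, then subtract that mean from its post-deprivation weight.

If they eat extra, match intake or withhold food from both groups. They may still be in deficit, so examine weight too.

If they lose weight, pair-feeding is not enough. Map three groups: undisturbed with chow, deprived with chow, and undisturbed without chow for those six hours. Adjust the fast to match the weight loss, confirm that fasted mice sleep, and perfuse at the same circadian time without refeeding. Consider also supplementing deprived mice, with diet-matched sleepers, and verify that weight holds. Weight matching and supplementation still need validation.

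Choose a region whose response differs from both undisturbed groups and survives supplementation. Measure corticosterone too, since handling stress remains uncontrolled.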